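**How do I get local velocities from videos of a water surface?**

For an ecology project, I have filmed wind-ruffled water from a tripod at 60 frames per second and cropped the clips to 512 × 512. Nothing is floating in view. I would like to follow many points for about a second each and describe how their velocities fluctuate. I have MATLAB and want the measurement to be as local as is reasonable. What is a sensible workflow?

Use Kanade-Lucas-Tomasi tracking, but with a much larger window than your wish for locality suggests. A small patch contains a ripple that is changing shape and has lookalikes all around it. Even the default 31 × 31 patch can latch onto the wrong one, and the default three pyramid levels put distant lookalikes within reach. The resulting jumps exaggerate variance and kurtosis and reduce temporal correlation.

1. **Make the window about four times wider and use one level.** This is the important change, and it is worth the slower run.

   ```matlab
   tracker = vision.PointTracker('BlockSize', [129 129], ...
       'NumPyramidLevels', 1, 'MaxBidirectionalError', 8);
   ```

2. Leave that forward-backward limit at about 8 pixels. The 0.25 pixels suitable for solid objects can throw out most tracks on water.
3. Detect minimum-eigenvalue features in the middle frame of each interval, then follow them 32 frames forward and 32 backward. This catches more short-lived features. Repeat from many seed frames to gather enough complete tracks.
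4. Calculate v(t) = x(t+1) − x(t) and subtract the mean across all tracks. Removing each track's own mean would introduce anticorrelation at long lags.
5. Try widths of 31, 65 and 129 on a short clip. Watch the overlaid tracks, look for lone velocity spikes and note what fraction survives. Go smaller only if jumps remain just as rare, and add a level only if the real motion is too fast to follow.

Do run that check, because the recommended numbers rest on limited, qualitative tuning. Success on a rigidly shifted texture will not establish accuracy on water.

You will lose fine spatial detail, and points with overlapping windows will not be independent. Surviving tracks also tend to understate variance and kurtosis. Report the result as image motion, since the water itself may move differently.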